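What else disappears when you leave something out?

Omit the carrier protein from a reaction with truncated HUWE1, an enzyme that links ubiquitin molecules, and the chains vanish. This seems to prove that the carrier delivers ubiquitin. Yet, on limited evidence, a carrier unable to hold ubiquitin can also support the reaction, and nobody knows how.

Use ordinary fly larvae as the baseline for larvae expressing a muscle transgene, and you also omit Gal4, the protein that turns it on. Gal4 alone can alter nerve-to-muscle signalling, again by an unknown route. Each baseline lacks more than the property under test.

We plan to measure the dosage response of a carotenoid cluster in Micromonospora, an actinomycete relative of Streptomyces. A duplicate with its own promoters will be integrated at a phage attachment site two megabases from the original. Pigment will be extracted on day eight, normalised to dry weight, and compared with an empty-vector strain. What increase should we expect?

This baseline is also missing two things, so their effects will be reported as one. Copy number corresponds to the carrier's chemistry or the transgene, and the distant site to the carrier's presence or Gal4. A favourable site would exaggerate the dosage response, and a poor one could hide it. No particular increase, even twofold, can be predicted.

In Streptomyces, one relocated copy can equal two copies, probably through chromosomal context, or merely restore parental titer. Labs differ, and in Micromonospora this is only a suspicion. Checking it takes a working cluster, since an inactive one makes no pigment anywhere.

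1. Delete the native cluster, removing everything the construct carries where feasible, and confirm pigment loss.
2. Integrate one copy at the attachment site, and verify number and junctions.
3. Grow several clones alongside the empty-vector and two-copy strains.
4. Assign the relocated strain's gain over empty vector to relocation, and only the further gain with two copies to dosage.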